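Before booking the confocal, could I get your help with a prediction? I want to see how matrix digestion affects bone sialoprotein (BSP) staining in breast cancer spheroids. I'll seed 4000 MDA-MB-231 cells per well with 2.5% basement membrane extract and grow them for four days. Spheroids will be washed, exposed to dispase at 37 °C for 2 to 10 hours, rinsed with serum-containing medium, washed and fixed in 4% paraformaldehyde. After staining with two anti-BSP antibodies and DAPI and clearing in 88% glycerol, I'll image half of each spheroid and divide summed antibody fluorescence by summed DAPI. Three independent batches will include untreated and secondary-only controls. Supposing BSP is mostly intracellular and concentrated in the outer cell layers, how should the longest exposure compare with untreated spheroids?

The obvious prediction is little change. Dispase acts outside cells, so intracellular BSP should be protected, and dividing by DAPI should correct for differences in cell number.

That correction works only if any cells lost carry about as much BSP as those that remain, and here they would not. MDA-MB-231 cells lack E-cadherin and rely heavily on attachment to matrix to form compact spheroids, which is why you add basement membrane extract. Dispase cleaves matrix proteins such as collagen IV and fibronectin, and is routinely used to release cells from such gels in an hour or two. Ten hours is ample to loosen the spheroid from the outside in, and the subsequent washes will carry loose cells away.

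The first cells to go will be your BSP-rich ones. As a rough illustration, suppose the outer layers hold 40% of the cells and 80% of the BSP. Losing them leaves 20% of the antibody signal over 60% of the DAPI, so the ratio falls to a third without any cell changing its BSP content. Better antibody penetration into a loosened spheroid could offset some of that, making the size of the fall hard to predict. Neither the second antibody nor the secondary-only control would reveal the cause.

Before booking, run the time course under brightfield, measure the spheroids after the final wash, and count the cells in the digest and washes. To test BSP per cell, pool the shed and retained cells and compare them with untreated spheroids by intracellular flow cytometry. For imaging, keep to exposures that preserve cell number.

At ten hours, expect smaller, ragged spheroids, if they survive handling at all, with less DAPI and probably lower BSP per DAPI than untreated ones. Loss of the outer cells would be enough to explain that drop, so it would not show that BSP had been digested or downregulated.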